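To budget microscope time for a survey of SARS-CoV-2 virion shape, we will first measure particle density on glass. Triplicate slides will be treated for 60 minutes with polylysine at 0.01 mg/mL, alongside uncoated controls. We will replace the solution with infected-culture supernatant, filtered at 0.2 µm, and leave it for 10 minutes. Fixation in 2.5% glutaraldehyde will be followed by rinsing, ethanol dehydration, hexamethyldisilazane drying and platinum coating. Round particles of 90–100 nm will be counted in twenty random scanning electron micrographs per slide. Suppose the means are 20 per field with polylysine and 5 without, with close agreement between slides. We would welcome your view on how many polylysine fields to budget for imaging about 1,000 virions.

Let's start with what those 20 objects per field could be. Could polylysine itself leave convincing dots? At 0.01 mg/mL it normally adsorbs as a film around a nanometre thick, far too thin to hide a virion. Deposits are mainly a concern when concentrated solution dries on the glass, whereas we replace a dilute solution with supernatant and rinse before drying. Residual polymer could gather some protein, but we would expect mostly irregular clumps of varied size. To explain the increase, it would have to make 15 round objects per field, all within a 10 nm size window. That is unlikely, while electrostatic capture readily explains a fourfold gain.

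Next we should consider extracellular vesicles, which pass a 0.2 µm filter and also stick to polylysine. If they made up a fifth of our count, we would have 16 virions per field and need about 63 fields. To double the budget, they would have to match the virions in number within our size window. That is possible in a poor harvest, but less likely in a productive one. A coated slide with mock-infected supernatant would give us a rough check on both vesicles and deposits.

Now, what do we do with the five particles on bare glass? We leave them out of the calculation. They reflect what sticks without a coating, so they are not a false-positive count to subtract. All 20 on the coated slide are available to image.

That gives us 1,000 divided by 20, or about 50 polylysine fields at the same magnification, compared with 200 uncoated fields. We can book 60 to 65 to allow for overlapping, damaged or doubtful particles. For the shape survey itself, we should record particles beyond the round, 90–100 nm class, so that our counting rule does not decide the shapes we find.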